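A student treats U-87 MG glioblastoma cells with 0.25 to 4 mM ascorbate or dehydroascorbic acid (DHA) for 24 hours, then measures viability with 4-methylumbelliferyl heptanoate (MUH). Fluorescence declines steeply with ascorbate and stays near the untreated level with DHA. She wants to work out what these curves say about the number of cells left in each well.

The flat DHA curve rests entirely on an enzyme activity. After blank subtraction, MUH fluorescence is proportional to cell number, N, multiplied by esterase activity per cell, a. Dividing by the untreated values gives:

F/F₀ = (N/N₀) × (a/a₀).

A ratio of one therefore fits either an unaffected culture or half as many cells, each twice as active. Such compensation is an untested explanation, but MUH can stay level under DHA while cell protein falls by up to about half. Confirming the ascorbate decline would reveal nothing about a under DHA.

Two unknowns require another measurement. She should repeat the exposure, read MUH, immediately wash and fix those wells with cold 10% trichloroacetic acid, and stain their protein with sulforhodamine B (SRB). Counting parallel wells gives N directly. For each assay and dose, she calculates 100 × (treated − blank) / (untreated − blank) and reports both curves.

If SRB and counts decline, they decide the conclusion: DHA is active, though weaker than ascorbate. Until then, she can say only that MUH detected no change and may have missed one.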